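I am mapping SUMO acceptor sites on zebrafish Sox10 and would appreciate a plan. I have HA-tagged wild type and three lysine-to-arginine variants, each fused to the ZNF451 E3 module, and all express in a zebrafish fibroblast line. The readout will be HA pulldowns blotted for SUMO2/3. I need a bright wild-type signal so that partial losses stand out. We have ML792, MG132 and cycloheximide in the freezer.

Your brightest starting point is likely to be cells that never see MG132. People add it to rescue conjugates from destruction, but with this module it can shrink the very signal you need, probably by sequestering the SUMO2/3 available for transfer.

1. Build a reference fusion with both SUMO-interacting motifs disrupted. Disrupting one can leave cellular activity and set your background too high.
2. Allow 24 to 48 hours of expression, including unfused Sox10 and a noncleavable linear Sox10-SUMO2 standard.
3. Expose an extra wild-type dish to 5 µM ML792 for four hours to verify that the bands require SUMO conjugation.
4. Extract in cold buffer containing 20 mM N-ethylmaleimide, capture HA, and rank the variants by SUMO2/3 signal divided by HA signal.

The advice on MG132 comes from narrow evidence in human cells, and results elsewhere are mixed. Test it on your wild type using vehicle, MG132, cycloheximide (30 µg/mL, begun 30 minutes ahead) and the combination. Follow the ratio, total fusion, ubiquitin conjugates and free SUMO2/3. Unless MG132 plainly boosts the signal, do the mapping without it.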